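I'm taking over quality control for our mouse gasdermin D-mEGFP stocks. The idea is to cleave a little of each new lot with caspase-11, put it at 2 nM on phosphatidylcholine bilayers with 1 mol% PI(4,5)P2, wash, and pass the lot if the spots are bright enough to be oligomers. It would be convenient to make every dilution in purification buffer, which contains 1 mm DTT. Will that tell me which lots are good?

I can see two ways it could mislead me. The bigger one is the buffer. Half an hour with 1 mM DTT lowers spot density in precisely this assay, so a sound lot could look feeble. TCEP and 2-mercaptoethanol have that effect too. I'll make a separate, reductant-free bottle for dilution and incubation. Purification can stay as it is, because full-length protein prepared in DTT still binds after it is cleaved and diluted.

The other is my pass criterion. A handful of bright spots could satisfy it on an almost empty membrane. I'll log spots per area, corrected for dilution, and judge oligomer size second.

The reductant effect isn't the same in every lab, so I should verify it here. I'll make two 2 nM aliquots from one cleavage, match their pH, and add 1 mM DTT to one for 30 minutes. Both go on the same lipids, with uncleaved protein as my blank. Unless the DTT aliquot is far above blank and at least as dense and bright as its partner, the reductant-free bottle becomes our standard.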